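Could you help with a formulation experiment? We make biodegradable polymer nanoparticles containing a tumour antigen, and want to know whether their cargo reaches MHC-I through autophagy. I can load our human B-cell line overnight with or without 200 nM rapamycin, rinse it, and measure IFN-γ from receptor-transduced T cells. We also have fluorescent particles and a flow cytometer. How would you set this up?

Add wells loaded with the minimal epitope, with and without drug, titrated to match a submaximal nanoparticle response. Plan on IFN-γ falling. Rapamycin can switch on autophagy yet dampen even these processing-independent responses, despite rinsing and reassuring viability, uptake and MHC-I measurements. This rests on little evidence, so try your overnight schedule first.

For each independent run, subtract the peptide's log drug-to-vehicle ratio from the nanoparticles' log ratio, then test the mean difference. This removes suppression shared proportionally. Consider processing only for whatever remains unexplained by fluorescent-particle uptake.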